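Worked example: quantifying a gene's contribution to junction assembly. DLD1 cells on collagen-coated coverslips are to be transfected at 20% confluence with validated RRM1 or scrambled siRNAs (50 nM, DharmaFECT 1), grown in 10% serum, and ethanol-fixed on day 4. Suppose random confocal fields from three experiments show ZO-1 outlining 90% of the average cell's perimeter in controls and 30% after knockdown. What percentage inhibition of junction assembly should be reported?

The arithmetic gives (90 − 30)/90, or about 67%, but calling that inhibition of assembly assumes that cells in both groups have the same opportunity to form junctions. ZO-1 forms a continuous border only where a cell touches a neighbour, so a free edge scores as negative even when the junction machinery is intact.

That matters particularly for RRM1, which encodes the large subunit of ribonucleotide reductase. Effective knockdown deprives cells of the deoxyribonucleotides needed for DNA replication, causing S-phase arrest and often some death. Starting from 20% confluence, the cells need a little over two doublings to cover the coverslip. Controls should manage that comfortably in four days, whereas the knockdown cells may divide roughly once before stalling. Arrested cells can enlarge and recover some coverage, but you will probably be comparing a continuous sheet with scattered cells and small islands.

This effect could account for the whole difference. If only a third of the average knockdown cell's perimeter touches a neighbour, and 90% of that contact carries ZO-1, you get exactly 30% with entirely normal assembly. Random fields will faithfully sample this difference in density, and validation of the siRNA doesn't help, because the arrest is an on-target effect.

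You shouldn't report a percentage inhibition of junction assembly from these data. Report that ZO-1 perimeter coverage fell from 90% to 30%, probably in large part because the knockdown cells failed to reach confluence. To test assembly itself, use an independent membrane marker and score ZO-1 only along actual cell contacts, alongside cell density and viability. Better still, replate transfected cells at confluent density and follow ZO-1 recruitment after a calcium switch, including a replication-arrested control such as aphidicolin.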